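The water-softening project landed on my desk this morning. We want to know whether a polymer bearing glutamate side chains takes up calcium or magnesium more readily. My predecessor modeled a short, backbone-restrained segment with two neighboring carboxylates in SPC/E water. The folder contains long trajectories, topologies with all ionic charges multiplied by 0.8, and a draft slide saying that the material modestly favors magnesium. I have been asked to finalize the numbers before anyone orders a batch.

The same 0.8 appears in both metals' topologies, and that could explain the slide. Calcium holds on to more charge than magnesium does among oxygen ligands, so this setting can leave it underbound. At one carboxylate, I should allow for a false magnesium lead of around 3 kJ/mol. Longer runs won't remove it, and I can't assume it doubles for two carboxylates.

My main job is therefore to calibrate each metal against acetate. I'll begin with 0.80 for Mg²⁺ and 0.85 for Ca²⁺, give acetate the matching factor, and keep each box neutral.

Water leaves these ions slowly, so my well-tempered metadynamics will bias water coordination along with the distance to each carboxyl carbon. I'll set the switching radius to give six waters around bulk magnesium and seven around calcium.

After reweighting, I'll compute ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). Here Pb and Pu are the bound and unbound populations, and Vu is the accessible unbound volume. For charge z at low ionic strength I, I can use log₁₀γ ≈ −0.52z²√I.

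I'll count ion–carbon distances under 0.4 nm as bound, then vary that boundary because measurements may include solvent-shared pairs. If either metal misses its experimental range, roughly −7 to −3 kJ/mol, I'll adjust its factor. Oxygen contacts should remain near 0.21 nm for magnesium and 0.23 nm for calcium.

Only then will I rerun the segment. I'll include a second backbone conformation, since carboxylate spacing can move magnesium binding by several kJ/mol.

The new slide will show the polymer's selectivity next to acetate's, and I'll credit the material only with a clear excess. Differences of 1 or 2 kJ/mol remain unresolved. Support for 0.85 is slim and comes from acetate, so I'll request a binding measurement on a small sample before we order.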